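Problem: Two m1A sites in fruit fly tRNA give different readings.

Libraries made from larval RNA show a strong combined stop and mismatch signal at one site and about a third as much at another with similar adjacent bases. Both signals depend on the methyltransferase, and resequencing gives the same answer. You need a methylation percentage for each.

Possible cause: The sites may be equally methylated. Error-free bypass by reverse transcriptase conceals m1A, and shared neighbours do not ensure equal bypass. The evidence is narrow, so test your own RNA before ranking them.

Remedy: Purify each tRNA from the sequenced sample, isolating a fragment if it has other m1A sites. Quantify its nucleosides by LC-MS with an isotope-labelled internal standard, then calculate percent methylation = 100 × (m1A/A) × adenosines per molecule. Extra reads cannot reveal concealed m1A, and a curve from sequence-matched oligonucleotides may not hold for native tRNA.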